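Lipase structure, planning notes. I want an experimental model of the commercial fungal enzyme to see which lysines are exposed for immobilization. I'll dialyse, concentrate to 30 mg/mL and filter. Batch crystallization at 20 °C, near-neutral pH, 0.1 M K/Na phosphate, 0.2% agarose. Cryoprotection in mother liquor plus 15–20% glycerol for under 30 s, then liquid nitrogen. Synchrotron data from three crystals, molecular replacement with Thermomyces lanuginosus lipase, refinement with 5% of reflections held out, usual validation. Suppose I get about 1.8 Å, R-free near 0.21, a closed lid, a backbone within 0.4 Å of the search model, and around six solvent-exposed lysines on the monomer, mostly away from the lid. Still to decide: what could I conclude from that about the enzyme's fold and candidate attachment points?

Let's start with what the crystal might impose on the protein. Phosphate could bind at a basic patch and alter a loop or the packing. To change our answer, it would have to rearrange the backbone or bury otherwise exposed lysines. We have only 0.1 M phosphate and a backbone within 0.4 Å of the known structure, leaving little room for that. We can model any bound ions, but their effects should be local.

Could that agreement just be bias from molecular replacement? At 1.8 Å with R-free near 0.21, we have enough independent information that a wrong fold or misplaced lid would show in difference density. An omit map over the lid would confirm it easily.

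Next we ask how well exposure predicts attachment. Lysine tips are often mobile, and crystal contacts can hold them in particular positions, but that seldom changes whether a residue is on the surface. Calculating accessibility on the isolated monomer is appropriate. Reactivity also depends on local pKa, nearby glycan and support chemistry, which affects how we rank the sites more than which ones we list.

So we can conclude that the enzyme has essentially the Thermomyces lanuginosus lipase α/β-hydrolase fold, in its closed form, as expected without a lipid interface. The roughly six exposed lysines are sound candidates for amine coupling, alongside the N-terminus if it is free. Those away from the lid are the likeliest to allow attachment without obstructing opening, while coupling and activity measurements will tell us how well the immobilized enzyme performs.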